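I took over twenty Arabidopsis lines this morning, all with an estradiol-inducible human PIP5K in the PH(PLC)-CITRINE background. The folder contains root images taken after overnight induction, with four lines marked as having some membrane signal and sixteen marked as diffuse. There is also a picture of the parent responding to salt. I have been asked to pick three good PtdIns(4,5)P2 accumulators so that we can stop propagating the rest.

My first impulse is to choose among the four. But what does diffuse actually tell me? In roots, this sensor can sit in the cytosol through a huge increase in the lipid. The best three lines could all be among the sixteen.

Does the salt picture help? It only shows that the sensor responds to salt. The kinase's product might be occupied by endogenous proteins or turned over too fast, and that question is unsettled. Brefeldin A might bring out weak recruitment, but it disturbs trafficking and phosphatase localization. I need lipid measurements on all twenty before anything is thrown out.

With the parent, that makes 21 genotypes. Induced and mock treatments in triplicate come to 126 samples, each containing three seedlings about six days old. I will run batches, with the parent repeated in each. Every sample gets 10 µCi of ³²P-orthophosphate for about 20 hours, followed by extraction, thin-layer chromatography and phosphorimaging. If the isotope room is unavailable, I will arrange phosphoinositide mass spectrometry.

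I will express PtdInsP2 and PtdInsP as fractions of total labeled phospholipid, then calculate induced/mock changes for both and for PtdInsP2/PtdInsP. I want parent-like mock values, with PtdInsP2 and the ratio rising reproducibly beyond the parent's response. I will start with a twofold cutoff, but it is unvalidated, so I must compare it with my scatter.

The retained lines then get a dose and time series, where product should increase as substrate declines. I want the shortest induction that works, as root defects can emerge within 12 hours.

I can also cross in a red PH(FAPP1) and look for a lower membrane/cytosol ratio after induction. That would show substrate consumption, although I cannot rank lines with it.

My report should note that isomers are unresolved, that whole seedlings dilute local changes, and that later phenotypes could also reflect lost PtdIns4P.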